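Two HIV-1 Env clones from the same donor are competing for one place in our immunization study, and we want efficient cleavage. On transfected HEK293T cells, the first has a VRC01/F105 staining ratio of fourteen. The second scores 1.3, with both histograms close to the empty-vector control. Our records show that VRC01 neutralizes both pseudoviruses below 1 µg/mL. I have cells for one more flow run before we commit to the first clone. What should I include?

Use the run to reassess the second clone. Restricted access to the CD4 binding site can nearly abolish staining while sparing neutralization, so its ratio cannot establish poor cleavage.

Stain both clones, plus cleaved and uncleaved standards, with 2G12, PGT121, PGT151, F105 and 39F. Remove empty-vector background. Pick 2G12 or PGT121 as a shared expression measure, since both bind away from that site, and normalize the other three individually to it. A clone resembling the cleaved standard, with plenty of PGT151 binding and little F105 or 39F, deserves biochemical confirmation however faint VRC01 is.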